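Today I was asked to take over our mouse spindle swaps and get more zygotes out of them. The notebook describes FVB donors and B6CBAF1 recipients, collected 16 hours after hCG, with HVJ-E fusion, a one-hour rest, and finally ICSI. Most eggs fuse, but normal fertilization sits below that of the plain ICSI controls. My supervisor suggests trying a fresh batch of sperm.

The controls get the same sperm, so I doubt that is the trouble. I am more suspicious of the rest. HVJ-E seems gentle, but pulling out a spindle and fusing in another can still trigger activation. We may be injecting eggs that have already left metaphase II, through a membrane that is still fragile.

I will move ICSI to the very beginning, aiming away from the intact recipient's spindle. Each handful of eggs then goes straight into 2.5 µM cytochalasin B for 5–10 minutes, and I remove their spindles. Half of each donor karyoplast gets 40–60 seconds of HVJ-E before I press it into place under the zona for 3–5 minutes. I must avoid breaks and wash well after fusion.

I will divide zygotes with two pronuclei and a second polar body by all reconstructions, hoping for roughly the control rate. Since findings elsewhere are mixed, I will keep the old order running alongside, with about 80 age-matched eggs per arm, before rewriting our protocol.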